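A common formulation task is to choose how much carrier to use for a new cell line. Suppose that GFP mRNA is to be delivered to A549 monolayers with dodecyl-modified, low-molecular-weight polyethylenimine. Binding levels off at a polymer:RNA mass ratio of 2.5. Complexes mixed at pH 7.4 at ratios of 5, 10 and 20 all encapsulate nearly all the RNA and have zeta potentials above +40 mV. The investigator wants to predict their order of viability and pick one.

Polymer dose alone suggests that ratio 5 will be safest, yet it could be the most toxic. Twice the binding threshold may still be too little to disperse an amphiphilic carrier, and neither charge nor encapsulation reveals this. Diameter must be measured first, at every ratio, after the complexation time used for transfection.

Size matters because settling velocity follows v = Δρgd²/(18η), where Δρ is the particle's excess density, g is gravitational acceleration, d is diameter and η is viscosity. At equal density, tripling the diameter makes settling nine times faster. This probably explains why aggregates can give stronger expression while killing more cells.

If ratio 5 is micron-sized, compare identical compositions mixed at pH 7.4 and 5.4, with controls for buffer alone and polymer alone. A fall in diameter accompanied by restored viability points to aggregation. Settling remains an inference, which large puncta and early uptake of labeled RNA would support.

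Choose among the dispersed ratios by useful expression and measured viability, remembering that free polymer can still be toxic at the upper end.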